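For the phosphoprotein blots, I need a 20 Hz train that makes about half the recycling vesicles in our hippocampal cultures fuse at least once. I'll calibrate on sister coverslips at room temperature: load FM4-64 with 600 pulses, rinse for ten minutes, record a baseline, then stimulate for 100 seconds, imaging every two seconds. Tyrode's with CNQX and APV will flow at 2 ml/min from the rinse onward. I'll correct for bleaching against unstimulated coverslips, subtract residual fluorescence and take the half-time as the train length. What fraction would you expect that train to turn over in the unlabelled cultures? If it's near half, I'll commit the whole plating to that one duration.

The half-time you measure will mark when half the releasable dye has left the boutons, and that comes later than when half the vesicles have fused. FM4-64 has to leave the membrane and diffuse clear, which takes seconds, and a vesicle retrieved before then keeps some dye until it fuses again, though results on such retention differ between labs. Your blots need that vesicle counted at its first fusion.

Much of the calibration is sound. Six hundred pulses should label most of the recycling pool, the blockers suppress recurrent activity, and your corrections deal with bleaching and unreleasable background. Imaging every two seconds is adequate for interpolating a half-time. Perfusion carries away dye that has escaped, but it cannot make dye leave the membrane faster, and neither correction removes that delay.

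At a low frequency the delay might be negligible, but at 20 Hz the half-time could be just ten to twenty seconds. Suppose, for illustration, that first fusions follow a 15-second time constant and dye clears with a three-second one. Half the vesicles have fused at about ten seconds, yet fluorescence halves near fourteen, when roughly 60 percent have fused. If each fusion also releases only part of the dye, the figure could approach three quarters. Any suppression of release by residual dye would push the same way, since the unlabelled cultures would then run faster.

So I would expect more than half, plausibly 60 to 75 percent, though the destaining curve alone cannot give you the size of the overshoot. That is too uncertain to stake the plating on.

Set the duration instead on sister coverslips expressing synaptophysin-pHluorin, with bafilomycin applied acutely, using the same temperature, blockers and electrodes as for the blots. With reacidification blocked, each vesicle brightens at its first fusion and stays bright. Stimulate at 20 Hz to a plateau, subtract the unstimulated drift, and read off the time to half that plateau. If it matches the FM half-time, keep your duration. If it is shorter, as I expect, commit the plating to the shorter train.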